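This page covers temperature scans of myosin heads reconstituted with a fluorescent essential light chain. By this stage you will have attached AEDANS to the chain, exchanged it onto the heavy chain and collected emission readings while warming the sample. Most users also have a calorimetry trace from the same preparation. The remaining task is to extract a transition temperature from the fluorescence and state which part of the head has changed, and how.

These curves arise because AEDANS changes colour with its immediate surroundings, and the instrument sums light from bound and detached chains. Detached chains can be the bluer population, so colour alone cannot demonstrate burial.

1. Overlay unheated spectra of the labelled chain with and without heavy chain. This matters most, because it defines the signature of detachment. Expect the free form to be a few nanometres bluer, but verify this thinly documented direction for each labelling site.
2. Scan the chain alone over the full temperature range, since a transition there would not require the head.
3. Normalize I450/I535 and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] to obtain the midpoint T0.5 and width d.
4. Repeat with an equal mass of αB-crystallin to delay aggregation. An unmoved midpoint argues against burial in aggregates.
5. Compare with calorimetry at the same heating rate, because denaturation is irreversible and the dye can miss transitions.
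6. When the checks agree, record probable light-chain detachment accompanying regulatory-domain unfolding. Leave their order open, since none of these measurements resolves it.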